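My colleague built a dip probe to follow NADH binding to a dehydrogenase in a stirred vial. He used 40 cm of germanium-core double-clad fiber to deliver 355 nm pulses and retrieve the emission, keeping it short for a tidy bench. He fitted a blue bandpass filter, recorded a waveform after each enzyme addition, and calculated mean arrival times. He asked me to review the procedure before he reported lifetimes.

The fiber is probably too short. Its own fluorescence passes the blue filter and drags the lifetimes down. With an inner-cladding launch, that background is mostly a brief flash from the input end, so extra length delays the NADH signal while adding little glow. His 40 cm separates them by only 4 ns. He should launch into the cladding of about 1.6 m, giving a 16 ns round trip, and analyze only what follows the trough. This application is untested, so he should verify that plain buffer reads flat in that window.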